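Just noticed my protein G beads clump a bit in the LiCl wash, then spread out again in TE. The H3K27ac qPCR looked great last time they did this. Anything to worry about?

No, that's nothing to worry about. Beads often behave differently from one wash buffer to the next, because the salt and detergent change how much they stick to each other and to the tube. The LiCl wash, which usually contains deoxycholate and NP-40, is a common place to see it. Yours spread out again in TE and gave good H3K27ac qPCR when they did the same thing before, so carry on as usual.

Just make sure the clumps break up enough for the buffer to reach all the beads. A few flicks or gentle strokes with a P1000, followed by your usual three to five minutes of rotation, is plenty. Add the next buffer promptly so that the beads don't dry, and give the tube a brief spin to bring down any caught in the lid. They can also pellet more loosely in TE because it has no detergent, so take that wash off slowly.

It would only deserve attention if the clumps stopped dispersing, or if your negative region started creeping up in the qPCR. In that case, I'd check the LiCl buffer for cloudiness or precipitate and make a fresh batch before changing anything else.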